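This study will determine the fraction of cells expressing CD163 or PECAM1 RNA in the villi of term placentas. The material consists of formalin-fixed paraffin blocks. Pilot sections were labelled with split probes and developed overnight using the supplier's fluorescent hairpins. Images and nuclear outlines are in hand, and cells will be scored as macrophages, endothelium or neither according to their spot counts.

Hairpin concentration will be fixed before any cells are scored. Overnight exposure to the standard 60 nM can generate nonspecific spots, so scoring the pilot directly could overstate both fractions. We will retain 12 to 16 hours of amplification because shorter reactions dim true signal in this autofluorescent tissue.

Adjacent sections will receive 6, 20 or 60 nM of each hairpin, with a no-probe control at every level. One further section will receive no hairpins. Control counts above that section's counts will estimate nonspecific amplification. We will select the lowest level that preserves detection in recognizable macrophages and vessel linings. Our starting candidate is 6 nM, or 1 µL of each 3 µM stock per 500 µL, although support for its superiority is limited to a single laboratory.

After removing cells bright in a dye-free channel, we will count within expanded nuclear masks. Cutoffs will sit at the upper tail of each marker's distribution and be reviewed against morphology and the frequency of double positives. Counts will serve for classification and will not be presented as molecule numbers.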